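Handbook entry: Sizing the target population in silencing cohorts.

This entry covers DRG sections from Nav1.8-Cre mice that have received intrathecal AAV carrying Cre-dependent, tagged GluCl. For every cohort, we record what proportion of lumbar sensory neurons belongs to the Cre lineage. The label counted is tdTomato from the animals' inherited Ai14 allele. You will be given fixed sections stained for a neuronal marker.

1. Use ordinary fluorescence imaging. Hybridisation for mRNA is needed when protein is too scarce to score, as virally delivered GluCl can be. This count uses an abundant, soluble reporter from the mouse's own genome.
2. Hold imaging settings constant, so that sections are comparable.
3. Outline cells in the neuronal channel first, so that bright red cells do not bias selection.
4. Divide tdTomato-positive neurons by all outlined neurons for each mouse. Record this as the Cre-lineage fraction, because the reporter is expressed whether or not virus reached the cell.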